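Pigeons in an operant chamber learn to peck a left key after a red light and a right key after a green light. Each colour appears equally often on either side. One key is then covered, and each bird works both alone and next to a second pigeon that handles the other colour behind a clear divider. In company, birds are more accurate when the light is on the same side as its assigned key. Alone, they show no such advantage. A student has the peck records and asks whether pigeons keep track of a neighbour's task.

A bird that pecks on every trial is right exactly half the time when half the trials call for a peck, wherever the light appears.

**Question 1. What should the student calculate before comparing compatibility effects, and why?**

She should tabulate absolute accuracy and peck rates on go trials (H) and no-go trials (F) for every bird in every condition. Accuracy is (H + 1 − F)/2, so H = F = 1 gives 50% at both compatibility levels. Two-key training never taught these birds to refrain from pecking. If both rates are near one, the solo difference had to be about zero, and even a significant interaction cannot support a social reading. Everything else depends on this check.

**Question 2. How can she repair the control if the birds peck regardless of colour?**

She should teach go/no-go with a central light, starting with forced-correct trials and later permitting errors. Both correct pecking and correct withholding earn grain. The withholding period grows from about one second to the full test window, with each increase requiring 80% correct in two successive blocks of 40 trials. Birds must pass eight of ten refresher trials before each session, and H must stay well above F during tests.

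She then runs the solo task with and without grain for withholding, counterbalancing order. The rewarded version mirrors joint sessions in which either bird's success feeds both. Ideally she repeats all conditions before fitting a binomial mixed model with compatibility, condition and their interaction, and bird as a random effect.

**Question 3. What may she conclude?**

A solo effect in birds that withhold properly shows that a neighbour is unnecessary. An effect found only in company still requires a matched nonsocial control, because a neighbour may act as a landmark. A failed control without retesting leaves co-representation unresolved. Support for retraining is limited, comes from primates and sits among mixed laboratory findings, so she should verify the outcome in her own birds.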